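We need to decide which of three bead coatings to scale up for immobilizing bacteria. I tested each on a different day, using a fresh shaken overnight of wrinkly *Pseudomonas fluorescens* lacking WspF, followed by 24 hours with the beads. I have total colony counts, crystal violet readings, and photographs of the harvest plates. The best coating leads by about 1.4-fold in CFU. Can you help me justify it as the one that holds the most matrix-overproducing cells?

Your ranking depends on how many of those colonies were wrinkly. Even this short protocol can leave a substantial smooth minority, probably because suppressors escape the cost of matrix production during the overnight. Beads retain those cells too. If a third of the leader's colonies were smooth and few of the runner-up's were, its advantage would vanish.

1. Rescore your photographs for smooth and wrinkly colonies. Treat the revised ranking as provisional, because each coating received a different inoculum.
2. Repeat with at least three overnights, each from a separate wrinkly colony, and split every culture across all coatings. Add no further passages.
3. Disperse each culture before splitting it. Try 10 seconds of sonication at 30% amplitude, adjusting for remaining clumps and survival. Taking only the suspended cells could enrich smooth ones.
4. Plate every inoculum to establish its composition.
5. Dilute 1:100 into tubes holding two beads, and shake at 28°C for 24 hours.
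6. Vortex one bead, check dispersal, and plate dilutions. Tally the two types against age-matched ancestral colonies.
7. Convert each tally using CFU per bead = colonies × dilution factor × recovery volume / plated volume. Tabulate total CFU, wrinkly CFU, and smooth / (smooth + wrinkly), with the inoculum fraction beside them.
8. Give the second bead 15 minutes in 0.1% crystal violet, wash three times, elute in 95% ethanol, and read at 590 nm. This measures the whole mixture's biomass and may rank the coatings differently.
9. Restreak smooth colonies to test inheritance. If contamination is a concern, sequence *wspF*, since suppressors will still carry your mutation.

Scale up a coating if its wrinkly CFU lead holds across cultures, recognizing that a pure population might behave differently. For planning, allow for a fifth to two-fifths smooth. Support for that range is slim, so never substitute it for your own counts.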